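Does a low score mean that nothing is there? FTMap scores potential drug pockets by how many clusters of simulated molecules gather in them. A cutoff borrowed from soluble proteins excludes many genuine receptor pockets, probably because competing sites dilute their counts. Thresholds built on typical positives undercount the rest.

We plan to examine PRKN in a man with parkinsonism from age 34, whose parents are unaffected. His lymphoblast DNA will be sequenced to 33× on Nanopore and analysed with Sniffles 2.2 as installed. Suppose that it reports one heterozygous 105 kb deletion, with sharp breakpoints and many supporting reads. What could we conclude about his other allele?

This list has also passed through a threshold, and real variants can fall on the wrong side.

| Pocket search | Deletion search |
|---|---|
| Real pocket | Real deletion over 50 kb |
| Minimum cluster count | Central-to-flanking depth below about 0.66 |
| Count probably diluted | Expected 0.5 raised by uneven coverage |
| Pocket overlooked | Compound heterozygote labelled a carrier |

His other allele remains undetermined. However convincing one call is, defaults can miss a larger deletion on the opposite chromosome.

Plot binned depth across PRKN and a few megabases either side, looking for ratios near 0.5, 1.5 and 2. Rerun with `--long-del-coverage 1.5`, which can restore a missing deletion, and check it against depth and junction reads. Large gains may stay uncalled after tuning and realignment, so assess those by depth or optical mapping. If a second variant appears, phase the pair before reporting compound heterozygosity.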